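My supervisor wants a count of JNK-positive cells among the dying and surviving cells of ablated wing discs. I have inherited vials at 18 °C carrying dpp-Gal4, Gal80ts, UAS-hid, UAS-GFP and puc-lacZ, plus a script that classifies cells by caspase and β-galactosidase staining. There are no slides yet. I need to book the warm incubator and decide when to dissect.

The labels I will count develop at different speeds. Hid activates caspases first, β-galactosidase builds up hours later, and cells deep in apoptosis lose it again. My script would thus find few responders right after a short pulse, and mostly living responders after 16 h plus recovery. Neither count would tell me who had activated JNK.

So I will book 6 h at 30 °C and plan the main dissection after 6 h back at 18 °C, settling for fewer dead cells. That timing is only a rough guide from ptc-Gal4, so with dpp-Gal4 I will also fix at 0, 12 and 24 h of recovery. Siblings without hid will get the same shifts and set my baseline.

If caspase appears without a rise in reporter, I will wait longer before fixing. If killing is heavy and only survivors light up, I will heat for less time before trusting the count. I will log GFP separately too, since survivors within the domain might be answering their own Hid.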